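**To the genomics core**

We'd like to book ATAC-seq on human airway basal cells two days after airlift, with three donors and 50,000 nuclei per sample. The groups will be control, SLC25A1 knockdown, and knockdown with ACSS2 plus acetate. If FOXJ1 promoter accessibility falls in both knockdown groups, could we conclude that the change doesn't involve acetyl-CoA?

**Reply**

Your third group replenishes a metabolite from somewhere other than its usual origin. That can leave particular consumers unsupplied, probably because the two origins feed different pools. The FOXJ1 promoter may be such a consumer, so poor accessibility could make you abandon a correct acetyl-CoA hypothesis.

Acetate can't be taken as equivalent to citrate processed by ACLY. Although ACSS2 increases cellular acetyl-CoA, the bypass leaves these knockdown cultures with still less ciliation. Restoring citrate recovers some of it, provided that a transporter admits it.

Please add two knockdown groups expressing SLC13A5, one with citrate and one without, and confirm that the supplement raises intracellular citrate. Keep day 2, and measure H3K27 acetylation at FOXJ1 too. Grow sister inserts for about three weeks, so you can see whether any chromatin recovery is followed by more ciliated cells.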